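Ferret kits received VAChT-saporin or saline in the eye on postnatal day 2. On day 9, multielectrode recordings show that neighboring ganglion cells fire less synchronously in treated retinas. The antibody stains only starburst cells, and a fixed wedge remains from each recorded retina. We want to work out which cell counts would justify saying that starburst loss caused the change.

The natural first move is to count starburst cells and their inner retinal neighbors. Consider, however, how each count arises.

A class with control density C, of which a fraction L dies, leaves density T = C(1 − L). Hence L = 1 − T/C.

Each class has its own L, set by uptake and vulnerability while alive. Fixed staining measures neither, so it cannot set any L to zero. Distance from the target cannot either. Horizontal cells can be depleted as heavily as starburst cells while most ganglion cells remain and photoreceptors look healthy.

Pooling gives Σ(C × L)/ΣC, in which sparse classes barely register. It follows that we need separate counts across the full depth.

Stain eccentricity-matched vertical sections for ChAT, calretinin and Brn3a. Identify calretinin-positive horizontal cells at the inner nuclear layer's outer edge. Obtain each L from cells per millimeter, with animals as replicates. Because fading expression also lowers T, confirm losses with calbindin.

If another class has a substantial L, the desynchronization is a treatment effect whose starburst component remains unknown.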